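Predicting where listeners hear overlapping broadband noises

When a broadband noise overlaps an equally intense delayed copy with the opposite interaural time difference (ITD), headphone listeners mostly hear the clearest image on the leading side at delays of about 0.5–8 ms. They report the lagging side when delay and ITD are both 0.25 ms. Letting the interaural level difference (ILD) in one low-frequency band decide can give the wrong side. At a 2.5 ms delay, expect the lead even though the 500 Hz ILD favors the lag by several decibels.

The likely reason for the reversal is that ILDs favor the lag across frequency when delay equals ITD, but alternate at longer delays. For delay D and ITD magnitude T, the gain at frequency f is 2|cos(πf(D+T))| in the lead-side ear and 2|cos(πf(D−T))| in the other.

At longer delays the overlap itself favors the lead, even without onset and offset differences. Listeners likely emphasize ITDs during rising within-band envelopes, although adaptation or delayed inhibition could also explain this. Unweighted ITDs from the overlap center near zero and miss the bias, so use rise weighting to predict its direction, though not the perceived angle:

1. Sum the sounds at each ear and apply 64 gammatone filters spanning 0.2–1.5 kHz.
2. Extract Hilbert envelopes and phases. Divide interaural phase difference by 2πf to get instantaneous ITD.
3. Standardize each envelope's derivative by its mean and standard deviation during the overlap, separately for each band and ear, giving z.
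4. Calculate weights 1/(1+exp(−z)) and multiply the two ears' weights.
5. Accumulate weighted ITD histograms over the overlap (or the whole stimulus to include onsets and offsets), averaging across bands and 100 noise tokens. Read their shift and skew.

Include independent noises as a listening control. Subtracting those responses from identical-noise responses estimates the overlap's contribution, assuming contributions add. Allow two-image reports. For the clearest image, expect a larger difference with 200 ms noises than with 10–30 ms noises. This isn't a like-for-like comparison, since differences between listeners, and the stronger pull of onsets and offsets in short noises, could also be responsible.

These expectations hold for 0.2–11 kHz noises lasting 10–200 ms with ITDs of ±0.25 ms. Check before relying on them for clicks or narrowband sounds, where local ILDs may still decide. The overlap's bias disappears by delays of about 16 ms.

If you use another ITD, pilot identical and independent noises at delays of T, 2T and 2–4 ms. First try predicting the lag where ILDs favor it across the spectrum and the lead where they alternate.

By default, calculate ILDs across the whole spectrum. With ±0.25 ms ITDs, expect the lag at a 0.25 ms delay and the lead at about 0.5–8 ms.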